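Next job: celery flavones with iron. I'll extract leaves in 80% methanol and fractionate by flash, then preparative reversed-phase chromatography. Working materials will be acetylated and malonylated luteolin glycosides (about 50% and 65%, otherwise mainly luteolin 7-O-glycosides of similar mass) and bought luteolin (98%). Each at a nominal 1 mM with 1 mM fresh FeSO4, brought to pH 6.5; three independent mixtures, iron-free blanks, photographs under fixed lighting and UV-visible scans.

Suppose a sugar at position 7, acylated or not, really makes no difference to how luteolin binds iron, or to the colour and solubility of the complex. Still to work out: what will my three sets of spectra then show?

Let's ask what absorbs. The luteolin core gives a band near 350 nm. Iron binding shifts it to longer wavelengths and, as the iron oxidises in air, adds broad visible charge-transfer absorption. Without binding, we would see essentially the blank spectrum plus weak absorption and haze from hydrolysed iron.

Could purities of 50% and 65% weaken the colour? If the remainder were inert, we would lose a third to a half of the ligand. But it is mainly other luteolin 7-O-glycosides of similar mass, which by our assumption behave identically. Using each material's own molecular mass, we still have close to 1 mM of luteolin core, and the minor unrelated material should cause only small differences.

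Free luteolin is poorly soluble in water, so its iron-free blank may be cloudy. We should add all three from dissolved stocks with matched cosolvent, so that iron meets dissolved ligand, and avoid subtracting a turbid blank. Any precipitation of the complexes themselves will, by assumption, be shared.

We therefore expect three nearly overlapping sets of spectra with iron, showing the same shifted near-UV band and similar broad visible absorption, with similarly dark mixtures in the photographs. Their intensities should not follow the 50:65:98 purities.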